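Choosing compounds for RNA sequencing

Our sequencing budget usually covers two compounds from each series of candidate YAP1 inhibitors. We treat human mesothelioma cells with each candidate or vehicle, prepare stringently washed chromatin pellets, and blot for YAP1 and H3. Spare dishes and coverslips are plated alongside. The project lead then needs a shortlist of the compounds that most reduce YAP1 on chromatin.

Base the shortlist on crosslinked samples. Stringent washing can remove YAP1 even from vehicle controls, making active and inactive compounds look alike despite normal H3.

1. Wash away medium, because its amines compete for crosslinker.
2. Before lysis, apply fresh 1 mM DSP in PBS for 30 minutes at room temperature. This crucial step traps protein complexes.
3. Stop the reaction with about 30 mM Tris pH 8.0 for 15 minutes, then rinse.
4. Extract in detergent buffer with 6 M guanidine hydrochloride, RNase and protease inhibitors to remove background protein. Omit reductants, which cleave DSP.
5. Pellet cold at 15,000 × g for 10 minutes. Wash five times in PBS so guanidine cannot precipitate SDS.
6. Sonicate in LDS with DTT and heat for 10 minutes at 70°C to free YAP1.
7. Compare equal cell equivalents, checking actin depletion. Confirm finalists by micrococcal nuclease release, since aggregates also pellet.

Treat rankings as qualitative. Experience differs between labs, so check vehicle samples without DSP and stain the coverslips before ordering sequencing.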